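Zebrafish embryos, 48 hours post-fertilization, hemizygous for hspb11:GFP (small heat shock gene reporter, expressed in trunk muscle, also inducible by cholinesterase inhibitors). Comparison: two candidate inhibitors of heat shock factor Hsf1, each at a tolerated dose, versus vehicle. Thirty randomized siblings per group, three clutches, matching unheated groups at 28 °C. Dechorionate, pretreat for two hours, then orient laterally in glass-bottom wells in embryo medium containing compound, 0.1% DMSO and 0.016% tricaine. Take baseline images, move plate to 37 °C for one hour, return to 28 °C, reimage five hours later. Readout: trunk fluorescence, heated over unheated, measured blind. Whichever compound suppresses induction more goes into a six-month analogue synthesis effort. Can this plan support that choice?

The choice requires that lower reporter induction reflect stronger inhibition of Hsf1.

Randomized siblings, three clutches and blind measurement cover allocation, clutch and scoring effects. DMSO is matched, and the unheated groups reveal compound fluorescence or changes in basal expression. Five hours allows GFP to mature, and tolerated doses limit gross toxicity, at least at normal temperature.

The remaining question is how heat reaches this promoter. Cholinesterase inhibitors cause acetylcholine to accumulate and overstimulate muscle, so their ability to induce hspb11 suggests that it responds to muscle activity and the associated calcium load. Warming can also alter motor activity and calcium handling. Heat induction could therefore arise partly through muscle excitation, whether or not Hsf1 acts downstream.

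That possibility makes the tricaine important. As written, it stays in the wells through heating and recovery, blocking sodium channels and silencing the neural drive to muscle. Any induction requiring that drive would be lost even in vehicle embryos, potentially leaving little signal to suppress. Equal exposure across groups does not restore the missing response, and six hours of anaesthesia combined with heat may also change how each compound is tolerated.

Washing out the tricaine would remove that problem but leave another. A compound that dampens nerve firing, neuromuscular transmission or calcium release could then suppress induction without touching Hsf1. Such a compound could be well tolerated, and the unheated groups would not correct for it, because the effect would fall on the heat-induced component. The size of that component is unmeasured, but it could reverse the ranking and direct six months of chemistry towards an inhibitor of muscle activity.

The plan therefore cannot support the choice as written. The comparison should retain its groups and dosing, but the embryos should be heated without tricaine, and the compounds ranked by quantitative PCR of a direct Hsf1 target such as hsp70l, sampled at the end of the heat shock. Analogue synthesis should go to the compound that more strongly suppresses that induction across the three clutches.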